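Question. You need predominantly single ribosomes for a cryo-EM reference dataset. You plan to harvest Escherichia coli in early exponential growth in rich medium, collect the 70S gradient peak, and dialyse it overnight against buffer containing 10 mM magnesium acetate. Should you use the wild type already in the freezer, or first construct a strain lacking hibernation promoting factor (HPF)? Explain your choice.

Model answer. The obvious fear is that the ribosomes will split into subunits, but 10 mM magnesium favours intact 70S particles.

A subtler issue is the long interval after separation, since a purified species can turn into something else if it retains the means to react. In Lactococcus lactis, dialysed 70S material can show abundant 100S dimers even when it comes from exponential cells. The probable explanation requires long-form HPF, which is itself a dimer and gives the ribosome carrying it a spare domain for capturing another.

E. coli has no long HPF. Its short version lacks the dimerisation domain, and pairing depends on ribosome modulation factor, which is scarce during rapid growth in rich medium. Constructing a mutant would therefore remove a route that this organism doesn't have. Use the wild type, collect the 70S peak, dialyse and freeze grids as usual.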